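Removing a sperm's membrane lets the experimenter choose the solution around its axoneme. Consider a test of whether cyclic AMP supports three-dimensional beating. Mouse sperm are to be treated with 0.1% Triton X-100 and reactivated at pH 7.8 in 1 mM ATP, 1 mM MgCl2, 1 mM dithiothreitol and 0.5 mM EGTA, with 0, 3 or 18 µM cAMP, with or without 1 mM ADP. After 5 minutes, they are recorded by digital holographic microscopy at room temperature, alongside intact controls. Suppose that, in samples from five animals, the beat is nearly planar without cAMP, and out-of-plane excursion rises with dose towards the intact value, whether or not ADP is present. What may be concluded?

Triton lets soluble messengers escape while leaving the axoneme and its anchored enzymes, including protein kinase A, able to work. ATP then powers the beat, and added cAMP reaches its targets directly.

Could cAMP be acting nonspecifically, merely as a cyclic nucleotide? At 3 to 18 µM it is a trace addition beside 1 mM ATP, far too little to alter ionic strength or free magnesium appreciably, and it has no way to change pH materially. An effect at these levels points to a high-affinity binding site, and low micromolar cAMP is what activates protein kinase A. Even if a related nucleotide could occupy that site, cAMP would still support the beat.

We may therefore conclude that cAMP promotes three-dimensional beating in demembranated mouse sperm, restoring out-of-plane excursion towards the intact value in a dose-dependent manner. ATP alone sustains a nearly planar beat, and added ADP is neither required for the effect nor a substitute for cAMP. The response operates within the flagellar machinery, without needing an intact plasma membrane.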